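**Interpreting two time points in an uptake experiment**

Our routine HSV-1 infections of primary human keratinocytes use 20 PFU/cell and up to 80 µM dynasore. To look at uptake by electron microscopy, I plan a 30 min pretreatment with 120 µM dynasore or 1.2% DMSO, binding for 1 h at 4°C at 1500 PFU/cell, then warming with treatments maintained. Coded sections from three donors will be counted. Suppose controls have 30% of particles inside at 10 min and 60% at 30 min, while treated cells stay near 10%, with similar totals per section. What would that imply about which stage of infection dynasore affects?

Your counts respond to where recognisable particles lie relative to the plasma membrane, whether or not they are infectious. A virion in a surface fold can look internal in a thin section, which could account for some of the 10% in treated cells. However, folds are unlikely to explain a control rise from 30% to 60%. Scoring naked cytosolic capsids separately from enveloped particles in vesicles will help, since the former must have undergone fusion.

Could treated particles enter and then become unrecognisable? That would require most entrants to vanish at both times, which should lower the totals. Similar totals argue against this, and against a substantial binding defect. If dynasore acted only later, on transport or gene expression, internal particles should accumulate much as in controls. Even a modest entry delay should produce some rise by 30 minutes.

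The conditions limit the interpretation somewhat. At 1500 PFU/cell, particles may use routes that matter little at 20, and 120 µM dynasore may have more dynamin-independent effects, including on membrane cholesterol and actin. Your matched DMSO covers the solvent, and these issues bear mainly on mechanism rather than on where the particles stop.

The result would therefore imply that dynasore inhibits an early step after attachment, at or before internalisation or penetration, with the block persisting through 30 minutes. That plausibly explains inhibition in your routine infections. It would not by itself establish dynamin dependence, distinguish endocytosis from surface fusion as the productive route, or exclude additional later effects.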